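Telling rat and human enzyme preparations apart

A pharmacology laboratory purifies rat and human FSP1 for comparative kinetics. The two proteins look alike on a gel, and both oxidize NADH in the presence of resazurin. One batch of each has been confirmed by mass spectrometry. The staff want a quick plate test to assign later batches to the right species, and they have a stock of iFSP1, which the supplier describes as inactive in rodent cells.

Begin by measuring a full inhibition curve for each confirmed batch in the assay that will be used routinely. Inactivity in rodent cells does not guarantee that a purified rodent enzyme will resist the compound. Mouse FSP1 illustrates this: its IC50 with NADH and resazurin is about 13 μM, against 0.33 μM for human FSP1. A 30 μM dose therefore suppresses both substantially, and a requirement for resistance would reject authentic protein. These estimates rest on limited evidence, and the rat value must be measured separately.

Cover roughly 0.01–100 μM where solubility permits, keeping NADH and resazurin constant. Express the blank-corrected rates as fractions of the solvent control, and fit each series to 1/[1 + ([I]/IC50)^h], with h as the slope.

The most informative single dose lies near the square root of the product of the two IC50 values. For mouse and human this is about 2 μM, and the rat curve may move it. Derive acceptance ranges from separate runs that include both references. If those ranges overlap, identify batches by intact mass instead.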